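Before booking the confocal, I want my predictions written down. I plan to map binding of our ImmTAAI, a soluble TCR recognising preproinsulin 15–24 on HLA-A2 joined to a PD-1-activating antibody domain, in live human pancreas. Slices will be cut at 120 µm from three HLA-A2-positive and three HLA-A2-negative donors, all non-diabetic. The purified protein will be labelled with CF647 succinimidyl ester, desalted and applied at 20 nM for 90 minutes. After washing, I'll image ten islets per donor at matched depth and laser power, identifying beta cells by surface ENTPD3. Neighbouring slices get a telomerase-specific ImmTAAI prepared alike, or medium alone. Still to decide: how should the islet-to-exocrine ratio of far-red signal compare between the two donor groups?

I start with what the TCR needs: preproinsulin peptide and HLA-A2 on the same cell. Healthy beta cells present this signal peptide constitutively, so only beta cells from A2-positive donors should supply both. PD-1-bearing lymphocytes should be too sparse in non-diabetic pancreas to shift a regional average.

Could the target be too scarce to see? Any one peptide occupies a small fraction of surface HLA, so I expect dim staining. However, 20 nM is far above the dissociation constant of an affinity-enhanced TCR, its slow dissociation should survive washing, and far-red autofluorescence is comparatively low. Scarcity should limit the contrast without reversing it.

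I also wonder whether the ester could modify lysines near the binding site, or leave free dye that stains damaged acinar cells. Most molecules would have to be inactivated to erase binding, which is unlikely with light labelling. Nonspecific uptake should be independent of HLA type and appear in the telomerase slices too.

I predict a higher islet-to-exocrine ratio in HLA-A2-positive donors, with the extra signal on ENTPD3-positive cells. A2-negative donors should sit near their telomerase-control ratio, roughly one, although tissue background may shift that baseline. The size of the difference needs measuring, but I would book the confocal.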